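When several users draw on one supply, each one's share depends on the rest. I've been reading about E. coli engineered to attach a sugar to an antibiotic scaffold. Deleting rival pathways that consume the sugar's precursor can greatly raise output. Adding the sugar genes can also collapse scaffold production, for unknown reasons, so the scaffold-only strain is a poor forecast of the combination.

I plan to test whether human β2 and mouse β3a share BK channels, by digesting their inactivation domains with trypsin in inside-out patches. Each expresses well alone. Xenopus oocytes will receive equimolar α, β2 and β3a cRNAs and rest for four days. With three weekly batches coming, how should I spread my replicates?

I too am forecasting a combination from its separate parts, though both need places on the same channels. A weaker contender can all but disappear in company. The bacteria can't tell me which one, or why. It is simply known that this equimolar mix looks like β2 alone, despite β3a's faster inactivation. I would spend three weeks replicating patches that barely distinguish mixed from segregated channels.

So each replicate must be a whole ratio series. I'll hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24 within one batch, using stocks prepared in parallel. Injected amounts Q2 and Q3 become an effective β2 fraction, p = sQ2/(sQ2 + Q3). Before comparing models, I'll fit each with one β2 advantage, s, across that batch's four ratios.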